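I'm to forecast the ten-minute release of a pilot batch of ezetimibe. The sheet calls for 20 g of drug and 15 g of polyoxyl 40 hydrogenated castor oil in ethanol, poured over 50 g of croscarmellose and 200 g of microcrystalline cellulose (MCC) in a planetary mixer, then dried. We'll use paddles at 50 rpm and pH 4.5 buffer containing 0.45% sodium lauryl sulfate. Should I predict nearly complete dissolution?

Most of what gets wet in that mixer is there for flow. I tend to think of such powders as spectators, but once soaked and dried they help determine the architecture of each granule. How much of a substance can dissolve and how soon it reaches the liquid then become quite separate questions.

The 200 g of MCC is my supposed spectator. Under these conditions, ezetimibe dried with it can be less than half dissolved at ten minutes, trailing even a dry blend. Aggregation of the cellulose might be responsible, although that isn't established. A forecast based on the generous surfactant level would probably be too high, and we could spend the whole drug allocation finding out. Measuring high solubility or low crystallinity wouldn't make the forecast safe.

I can't promise a slow batch either, since drying with MCC sometimes speeds release and labs don't agree on the outcome. I'll ask for three small preparations first. One will follow the sheet, and one will be a dry blend. For the third, I'll keep the proportions but load only the croscarmellose, dry it at 40 °C for a day, and add MCC at the end. Both granulations will be sieved to 0.3–0.85 mm. The third should give roughly twice the early release of the first, and if it does, I'll rewrite the sheet with MCC added last.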